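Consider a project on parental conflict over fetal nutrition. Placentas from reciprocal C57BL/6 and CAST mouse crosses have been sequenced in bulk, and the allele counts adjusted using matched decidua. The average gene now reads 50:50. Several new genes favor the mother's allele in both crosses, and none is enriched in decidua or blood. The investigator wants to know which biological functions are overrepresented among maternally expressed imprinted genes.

Leave the new genes out of the enrichment test for now. Maternal cells bordering invasive trophoblast stay attached during dissection, yet form little of the decidual reference. Their specialized transcripts therefore escape correction and look maternal in both crosses, even when the average gene is balanced. The test could simply rediscover those cells' functions. Locate each transcript by in situ hybridization, and admit a gene only after showing bias in cultured trophoblast or cells of verified fetal genotype. Meanwhile, analyze validated imprinted genes and list the others as unresolved.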